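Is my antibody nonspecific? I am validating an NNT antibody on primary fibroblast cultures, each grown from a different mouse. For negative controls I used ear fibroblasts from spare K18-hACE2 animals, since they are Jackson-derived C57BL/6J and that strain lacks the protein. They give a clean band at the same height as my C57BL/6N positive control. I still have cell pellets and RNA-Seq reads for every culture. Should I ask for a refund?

Rejecting the antibody now could mean discarding a reagent that correctly detected NNT. Your negative controls are unverified. K18-hACE2 originated on a mix of C57BL/6J and SJL/J, which has functional Nnt, and Jackson provenance does not ensure the deletion. Every donor could be a carrier, and even backcrossed littermates can differ.

Test each pellet with a PCR that distinguishes intact from deleted Nnt. That also gives you zygosity.

Meanwhile, use your raw reads. Pull exons 2 and 9 from a full-length transcript, make sure the latter sits in the deleted region, and count pairs containing an exact 31-base match, once per pair. Convincing counts for both reveal an intact allele. Plenty of exon 2 with no exon 9 points to homozygous deletion, while low counts for both tell you nothing. To trust a zero, scale exon 2 by the exon 9 to exon 2 ratio of similarly prepared carriers and halve it. You want well over five.

A band in carriers is expected. Suspect the antibody if that full-length band persists in confirmed homozygous deletion cells.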